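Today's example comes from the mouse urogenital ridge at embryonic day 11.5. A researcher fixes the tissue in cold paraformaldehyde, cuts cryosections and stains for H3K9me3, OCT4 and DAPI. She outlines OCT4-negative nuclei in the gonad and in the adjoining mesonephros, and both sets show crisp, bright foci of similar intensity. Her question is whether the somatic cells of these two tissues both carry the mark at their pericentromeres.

Some of you will hear this stage and this antibody and want to send her back to the bench. Let us recall when that would be justified. In routinely fixed sections around day 11.5, primordial germ cells can seem to have lost H3K9me3 while the somatic cells beside them stain well. Anyone interpreting those dark germ cells should post-fix the sections for 30 minutes at 37 °C and check the difference in nuclear spreads.

Now look at which nuclei she outlined. All of them are OCT4-negative. Her comparison is between two somatic populations, which stain normally with routine fixation, and both give a clear positive signal. No germ cell enters her measurement, and she has no missing signal to explain.

So she can use the slides she has. She keeps the imaging settings identical, subtracts background, checks that the foci coincide with dense DAPI staining, and repeats the observation across embryos. Then she reports the straightforward reading, which is that somatic cells in both tissues carry pericentric H3K9me3.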